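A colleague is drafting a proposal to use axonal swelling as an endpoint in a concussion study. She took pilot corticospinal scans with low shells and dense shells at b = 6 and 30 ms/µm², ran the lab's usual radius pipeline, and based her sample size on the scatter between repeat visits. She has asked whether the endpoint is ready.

Most people would check repeatability first, but glial changes could repeatably imitate swelling. She should compare radii from the spherical mean (SM) and spherical variance (SV), the normalized zeroth- and second-order harmonic norms. Purely axonal signal makes them match.

Substitute y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), into r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀) and D∥ is fitted parallel diffusivity.

Simply switching to SV removes somas, yet glial processes can raise both radii, usually SM more. If an offset outlasts noise and diffusivity checks, her endpoints should be both effective MR radii, without claiming axonal swelling.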